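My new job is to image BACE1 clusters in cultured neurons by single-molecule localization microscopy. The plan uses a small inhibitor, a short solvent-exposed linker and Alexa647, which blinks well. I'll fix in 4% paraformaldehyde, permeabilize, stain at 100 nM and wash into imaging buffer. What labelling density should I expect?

Density depends on binding, and about half of this binder will be a label picked for its optics. An addition that substantial can change how a molecule meets its partner. I remember that two bacterial shell proteins, CcmK3 and CcmK4, appear to associate strongly or weakly depending merely on which ends carry their tags.

My pair is inhibitor and enzyme, with the dye as the possible spoiler. If the dissociation constant rose to 300 nM, I'd fill only a quarter of the sites before washing. Real clusters could look like scattered molecules, or vanish.

I should be prepared for almost no labelling. With one BACE1 inhibitor, Alexa647 gives over 100 times less potency than Alexa488 or Alexa568, and staining works in live overexpressing cells but fails in fixed ones. Mine may differ, but binding has to come before blinking or background. I'll start with Alexa488, compare potency with the parent, and try 100 to 300 nM for 15 minutes on fixed neurons. I'll optimize blinking once I have staining that 2 µM unlabelled inhibitor blocks.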